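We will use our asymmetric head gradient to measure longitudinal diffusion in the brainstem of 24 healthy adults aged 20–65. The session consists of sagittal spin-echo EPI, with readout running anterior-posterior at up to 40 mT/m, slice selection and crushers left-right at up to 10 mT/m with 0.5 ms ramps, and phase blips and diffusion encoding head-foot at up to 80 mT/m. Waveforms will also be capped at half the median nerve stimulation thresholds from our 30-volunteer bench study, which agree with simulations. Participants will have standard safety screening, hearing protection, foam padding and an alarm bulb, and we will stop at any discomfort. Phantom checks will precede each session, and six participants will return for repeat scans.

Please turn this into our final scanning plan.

The stimulation margin looks reasonable. A median threshold does not protect everyone, and simultaneous gradients can add their induced fields, but halving it leaves considerable room. The left-right pulses are weak and slow, the strong diffusion lobes do not coincide with the readout, and the phase blips are brief. An unusually sensitive participant might still feel twitching, which the alarm bulb and stopping rule cover.

Concomitant fields deserve thought in an asymmetric coil, although matched diffusion lobes on either side of the refocusing pulse should largely cancel their phase. Gradient nonlinearity could matter more, because the linear region is small and the brainstem may lie towards its edge. A 3% gradient error gives about a 6% diffusivity error, and repeat scans would reproduce it faithfully. The phantom will reveal this only if it is measured where the brainstem sits.

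The risk that no static phantom can show is pulsation. The brainstem moves and deforms mainly head-foot with each heartbeat, exactly along the encoding direction. Uneven motion within a voxel removes signal, which is then read as faster longitudinal diffusion. Padding cannot restrain this, and more averaging would only make the biased value more precise. Because pulsatility changes with age, it could even create an apparent age trend. Strong gradients help by shortening the encoding, so the size of the effect is uncertain, but only the quieter part of each heartbeat is dependable for this measurement.

The study should proceed with the stated waveforms, safeguards and six repeat visits, with acquisition triggered from a finger pulse sensor so that encoding falls in diastole. Set the delay from a short sweep in the first participant, and allow roughly twice the diffusion scan time. During the existing phantom checks, measure head-foot diffusivity at the brainstem's position and use it to correct the local b-values.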